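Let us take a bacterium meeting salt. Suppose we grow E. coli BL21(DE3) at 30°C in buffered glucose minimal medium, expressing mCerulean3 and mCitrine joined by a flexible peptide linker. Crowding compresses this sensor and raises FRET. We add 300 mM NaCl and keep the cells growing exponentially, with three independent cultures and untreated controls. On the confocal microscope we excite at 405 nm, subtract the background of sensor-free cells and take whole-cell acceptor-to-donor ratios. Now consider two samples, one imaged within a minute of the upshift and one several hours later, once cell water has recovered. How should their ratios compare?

Let's follow the water first. Adding 300 mM NaCl raises external osmolarity by roughly 0.55 osmolar, and water leaves the cells within seconds. Macromolecules become more concentrated and compress the sensor. Potassium uptake begins promptly, but recovery takes minutes or longer, so our first sample catches cells still shrunken. Over the following hours, potassium glutamate and trehalose help restore water, relaxing that compression.

Now we ask what else the salt does. Chloride and acidity can quench yellow fluorescent proteins, which could hide the early rise. But mCitrine is relatively insensitive to chloride and has a pKa near 5.7, so we would need a large cytoplasmic acidification. An upshift in buffered medium is unlikely to supply one. Accumulated solutes might affect the linker too, but probably much less than the abrupt loss of water does.

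Salt also slows growth, giving the fluorophores longer to mature. That cannot matter within a minute, but it could shift the late ratio. More mature acceptor raises it, while more mature donor lowers it slightly, because direct acceptor excitation at 405 nm is weak. These effects partly offset, and are unlikely to match the acute response.

Finally, we consider the slide. If we mounted cells in salt-free medium or on an unmatched agarose pad, we would reverse the shock, so each sample should stay in its own medium. That is ordinary handling, and nothing here suggests otherwise.

We should therefore see the higher acceptor-to-donor ratio in the sample imaged within a minute, clearly above the untreated controls. Several hours later, the ratio should have fallen back to around the control level. It may settle slightly to either side, since recovering water need not restore the original composition and organisation of the cytoplasm, but it should be below the immediate post-shock value.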